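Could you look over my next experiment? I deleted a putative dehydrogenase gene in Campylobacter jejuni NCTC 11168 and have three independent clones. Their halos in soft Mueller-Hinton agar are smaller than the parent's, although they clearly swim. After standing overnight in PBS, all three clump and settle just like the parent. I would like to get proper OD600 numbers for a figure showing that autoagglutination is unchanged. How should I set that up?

Those smaller halos matter, because they suggest partly impaired flagella, and such cells can settle normally in PBS. Plain Mueller-Hinton (MH) broth can miss the defect too, whereas MH broth with 0.002% Tween-20 can reveal it at 24 hours.

1. Harvest the parent, your clones and an aflagellate control from overnight MH plates.
2. Prepare triplicate glass tubes at an OD600 of 1.0, each holding 5 mL of MH broth with 10 µL of 1% Tween-20.
3. Remove the top 1 mL immediately and read it against the same medium.
4. Stand the tubes undisturbed in air at room temperature, then read the top 1 mL at 24 and 48 hours.
5. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

Base your figure on 24 hours, since a slow mutant can catch up by 48. Support for this recipe is narrow, so pilot PBS and plain broth alongside it, repeat with fresh cultures, and report all three. Confirm any difference by complementation and flagellar counts.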